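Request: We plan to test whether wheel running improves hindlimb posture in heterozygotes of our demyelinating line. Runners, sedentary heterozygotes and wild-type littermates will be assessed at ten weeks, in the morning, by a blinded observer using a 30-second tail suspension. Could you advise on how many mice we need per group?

Reply: The number depends on when you stop watching. A cutoff suited to pronounced cases makes slower ones read as blanks. In phage selection, similarly, rare sugar-binding proteins go unfound when enrichment ends after the usual few rounds.

Your sedentary heterozygotes will probably look normal at 30 seconds, leaving exercise nothing to improve. Even a large study could then miss a benefit.

Mildly neuropathic mice can stay spread for a minute or two and close gradually afterwards, while most wild types stay spread for six. With ethical approval, pilot one continuous, filmed six-minute suspension in sedentary heterozygotes and wild types. Measure hindlimb angles at 1–2 and 4–5 minutes. We'll calculate group sizes from the late angle's variance and the share of the gap you hope to close.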